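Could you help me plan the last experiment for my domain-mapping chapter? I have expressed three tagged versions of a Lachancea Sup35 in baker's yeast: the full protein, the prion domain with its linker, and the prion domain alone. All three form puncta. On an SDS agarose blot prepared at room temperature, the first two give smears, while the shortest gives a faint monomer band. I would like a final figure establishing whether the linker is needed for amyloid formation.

Test the short construct after boiling before you conclude anything about the linker. Its amyloid could be failing to enter the gel, even though the longer versions migrate.

1. Prepare fresh lysates of all three, clearing at only 1,600 g for 10 minutes.
2. Bring them to 1% SDS and 50 mM DTT in loading buffer. Give matched portions 7 minutes on the bench or in boiling water. Keep both, since heat erases ordinary prion smears.
3. Use 1.8% agarose containing 0.1% SDS, and transfer the wells too. Include soluble protein and a conventional prion, whose smear must vanish when boiled.
4. Score each construct as positive if either portion smears. A smear that emerges with heat, or remains despite it, points to heat-resistant amyloid. For your shortest construct, that would argue against a linker requirement.
5. Check whether the puncta bind thioflavin T and withstand 10 minutes in 10% 1,6-hexanediol with a permeabilizing agent.

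Heat-dependent entry has only narrow, qualitative support, so let your paired lanes decide. If both contain only monomer, report no detectable amyloid in this strain at this expression level.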